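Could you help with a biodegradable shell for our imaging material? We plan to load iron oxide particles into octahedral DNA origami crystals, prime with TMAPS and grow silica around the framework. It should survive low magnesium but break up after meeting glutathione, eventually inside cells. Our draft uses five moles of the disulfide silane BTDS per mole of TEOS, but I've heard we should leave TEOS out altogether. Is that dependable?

For octahedral origami crystals themselves, yes: TMAPS with BTDS alone protects until glutathione disrupts the coating. Your draft ratio gives a crystal coating that does not dissolve in glutathione. The picture for blends isn't consistent between labs, and iron oxide might affect growth, so compare both on loaded crystals.

Shake 40 µL of crystals, at 30 nM monomers, for half an hour at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol. Add 1.86 µL of neat BTDS, raise the temperature in steps to 21°C, and shake until 24 hours have elapsed. Separate octahedra would instead take four days with 125-fold BTDS over nucleobases.

Prepare the blend at matching dose and time. Treat portions for three hours with or without fresh 10 mM glutathione, wash, and give them three hours in magnesium-free Tris-acetate-EDTA. Compare with uncoated crystals by electron microscopy. Judge lattice breakup, since plenty of silica may remain.

If the BTDS-only crystals break up solely after reduction, take that formulation into a separate test of opening in cells.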